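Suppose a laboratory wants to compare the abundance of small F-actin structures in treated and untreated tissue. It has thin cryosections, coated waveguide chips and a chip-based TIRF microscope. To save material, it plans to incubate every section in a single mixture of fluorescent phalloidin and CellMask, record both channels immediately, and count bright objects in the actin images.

**1. Which change matters most, and why?**

The laboratory should cut consecutive sections, place them on separate chips, and use phalloidin on one and CellMask on the other. The mixture produces dense spots of actin label right at the surface, where excitation is strongest, and these would enter the count. Phalloidin without the membrane dye avoids them. A nuclear stain on both sections helps align tissue features, but cannot deliver fine colocalization.

**2. Could a different fluorophore or a blocking step save the original plan?**

Neither can be relied on. Atto647N and Atto565 conjugates both give spots with CellMask, which points to the pairing. Blocking and reversed staining order are unproven. As the evidence is sparse, the laboratory can check by imaging phalloidin alone and the mixture with unchanged settings.

**3. Why should membrane recording be delayed?**

CellMask also attaches to the chip and raises the background. The operator should first illuminate through the waveguide until areas without tissue stop dimming. The tissue generally stays stable for upward of five minutes after that.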